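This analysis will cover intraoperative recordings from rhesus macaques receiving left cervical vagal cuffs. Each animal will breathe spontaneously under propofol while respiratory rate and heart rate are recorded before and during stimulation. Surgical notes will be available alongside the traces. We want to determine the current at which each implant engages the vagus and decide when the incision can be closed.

Each trace reflects whatever nerves the cuff encloses. The sympathetic trunk usually runs beside the left vagus in rhesus macaques and merges with it in a minority, so an apparently single nerve may be two. Including sympathetic tissue appears capable of raising heart rate, though the evidence is sparse.

Placement will therefore be judged from the dissection. The surgeon will free about 3 cm of vagus, trace the trunk throughout and suspect merging wherever it cannot be followed. The trunk will be separated and left outside every coil, with the shared sheath opened only for merged nerves. Slower breathing and a steady pulse will not count as proof of exclusion.

We will apply 30-second biphasic trains at 30 Hz and 100 µs per phase, at least 30 seconds apart, stepping upward within 0.2–2 mA. Threshold will be the lowest current that slows breathing. Above about 1 mA, we expect respiratory rate to roughly halve, with slowing starting after about 15 seconds and little cardiac change. Any heart rate rise will prompt inspection for sympathetic tissue, reseating and retesting before closure.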